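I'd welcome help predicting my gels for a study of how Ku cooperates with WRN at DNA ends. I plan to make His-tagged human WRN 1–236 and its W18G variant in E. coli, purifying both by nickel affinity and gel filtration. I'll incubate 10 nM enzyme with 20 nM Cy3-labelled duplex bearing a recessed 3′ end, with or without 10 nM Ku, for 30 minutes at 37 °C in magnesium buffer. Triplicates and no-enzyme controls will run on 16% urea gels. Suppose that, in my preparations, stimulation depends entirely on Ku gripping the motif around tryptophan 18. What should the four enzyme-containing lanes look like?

My first question is whether W18G does anything besides removing the Ku contact. Replacing a buried tryptophan with glycine could wreck a fold, but the exonuclease core begins at around residue 38, and residue 18 lies in the flexible extension ahead of it. To mimic lost stimulation, the mutation would have to cut catalysis severalfold from outside that core, which is unlikely. The lanes without Ku check this, and if both are too faint to compare, more enzyme or a longer incubation will do it.

Next I go through the supporting materials. The His tag is shared by both proteins, and gel filtration removes imidazole and free nickel that might alter metal-dependent activity. Magnesium supports only modest activity of this isolated domain, which leaves useful room for stimulation. I assume Cy3 is on the 5′ end of the recessed strand, where it reports shortening without obstructing the end being attacked.

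Ku itself also covers DNA ends, so without recruitment it could shield them from the mutant. But 10 nM Ku can occupy at most half of the 20 nM duplex at once. That might modestly lower the mutant's basal digestion and leave some substrate intact with wild type, but it would not reverse the pattern.

I therefore expect wild type alone to show mostly full-length strand, with at most a faint ladder just beneath it, and W18G alone to look essentially the same. Wild type plus Ku should show clear loss of full-length material and a stronger ladder extending farther down the gel, reflecting 3′ to 5′ digestion. W18G plus Ku should resemble W18G alone, or show slightly less digestion. Only the wild-type lane with Ku should stand out.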